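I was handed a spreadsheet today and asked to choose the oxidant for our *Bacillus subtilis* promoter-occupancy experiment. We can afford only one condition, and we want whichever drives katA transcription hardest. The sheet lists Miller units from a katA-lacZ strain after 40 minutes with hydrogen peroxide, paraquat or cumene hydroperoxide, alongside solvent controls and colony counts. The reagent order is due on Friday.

I could pick the largest treated-to-control ratio, but that might just select whichever chemical is kindest to LacZ. Oxidants can disable the enzyme to different degrees, and neither the colony counts nor the solvent column would tell me. Our whole experiment could end up built on the weaker inducer.

So I need RNA before I choose. I'll repeat the exposures on three independent cultures, taking RNA and extract from each flask. I'll run quantitative RT-PCR for katA, lacZ and 16S rRNA, with controls lacking reverse transcriptase, and check that 16S holds steady. If amplification is close to doubling, fold induction is 2^(ΔCt control − ΔCt treated), where ΔCt is target Ct minus 16S Ct.

Can I still use the spreadsheet? Each dose must first spare existing enzyme during 40 minutes in reductant-free extract. It must also leave activity relative to lacZ mRNA undiminished in a constitutive fusion strain. I won't rescale failing values, since extracts don't reproduce intracellular exposure.

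I'll show both rankings and base the order on katA mRNA.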